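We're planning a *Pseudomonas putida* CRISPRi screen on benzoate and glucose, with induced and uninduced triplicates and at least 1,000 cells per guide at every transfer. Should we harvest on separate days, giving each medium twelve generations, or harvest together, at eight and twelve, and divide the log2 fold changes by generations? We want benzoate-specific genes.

Most people would worry about losing guides by chance during extra transfers, but your coverage makes that a minor concern.

What matters is that the second option dictates how two measurements relate without testing it. When such a rule is wrong, the remaining estimates shift to compensate, often with a convincing fit. Molecular energy models offer an example: give their free atoms the wrong fixed energy, and the fitted interactions distort, probably explaining why some barriers come out as dips despite good test scores.

Your fixed rule would be that twelve generations give 1.5 times the depletion of eight, and your benzoate effect would do the compensating. If depletion flattens out, generally needed genes will look benzoate-specific. If knockdown lags, real benzoate requirements could be understated. Which tendency wins isn't established.

Harvest on separate days, because fold changes can scale nonlinearly across a library and division can then manufacture hits. Should the generations still end up unequal, plot one screen against the other. If the trend bends or misses the generation ratio, estimate each strain's doublings as culture generations plus log2 fold change, and align them across all induced samples with cyclic LOESS. Convert back to counts, rescale to the original read totals, and only then test the interaction in DESeq2.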